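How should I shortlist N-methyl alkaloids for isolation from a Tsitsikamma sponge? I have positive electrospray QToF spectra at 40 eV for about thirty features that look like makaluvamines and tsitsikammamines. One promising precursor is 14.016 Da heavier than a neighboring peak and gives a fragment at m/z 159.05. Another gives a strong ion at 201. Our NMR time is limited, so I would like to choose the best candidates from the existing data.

Most people would begin by searching for •CH₃ or CH₄ losses, but that could waste your NMR time. Even methyl-free pyrroloiminoquinones show them, seemingly through skeletal rearrangement. Narrowing the tolerance retains the false hits because the lost atoms are identical, and no intensity cutoff has been established.

Instead, adjust for your instrument's mass bias, determine each feature's class, and shortlist those whose precursor and core fragments are both one CH₂ above the unmethylated analog. Include matches to N-methyl reference spectra too.

Your first candidate fits well. If its lighter neighbor gives the tsitsikammamine ions near 211.04 and 145.03, then 159.05 is the expected shifted fragment. Treat it as putative N-methyl, bearing in mind that O-methylation adds the same mass.

Leave the second unassigned until you have checked its formula. Unmethylated makaluvamine D produces m/z 201 by losing •C₇H₇O and keeping one side-chain carbon.

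These markers derive largely from tentative identifications, so try known methylated and unmethylated compounds before committing to purification. NMR can then settle where the methyl sits.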